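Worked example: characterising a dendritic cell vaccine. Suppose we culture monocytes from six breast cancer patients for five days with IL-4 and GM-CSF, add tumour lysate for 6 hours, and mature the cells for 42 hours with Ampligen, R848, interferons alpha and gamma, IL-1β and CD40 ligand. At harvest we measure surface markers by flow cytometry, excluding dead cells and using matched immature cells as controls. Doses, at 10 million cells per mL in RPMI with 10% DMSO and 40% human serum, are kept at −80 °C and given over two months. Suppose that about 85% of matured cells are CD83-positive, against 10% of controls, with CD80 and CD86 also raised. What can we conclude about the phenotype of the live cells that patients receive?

The live cells that patients receive should be predominantly mature dendritic cells, with CD83 on roughly the same proportion as at harvest and with CD80 and CD86 still raised.

The evidence for maturation is strong. CD83 is a standard maturation marker, and a rise from 10% to about 85% is far beyond ordinary staining or gating variation. The increases in CD80 and CD86, which provide costimulation to T cells, point the same way. Matched immature controls account for differences between patients, and excluding dead cells removes a major source of nonspecific antibody binding.

The measurements were made on fresh cells, though, and patients receive thawed ones. Could storage undo the phenotype? For that to happen, either the surviving cells would have to lose most of their markers, or freezing would have to kill mature cells so selectively that the immature minority took over.

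Neither is likely here. After 42 hours of stimulation, the proteins are already in the membrane. Removing them requires internalisation, shedding or degradation, all of which effectively stop at −80 °C, and the usual short interval between thawing and injection leaves little time for them to act. Selective death would also have to be severe. Starting from 85 positive cells for every 15 negative ones, the negative cells would need to survive nearly six times as well just to bring the positive fraction down to half. With 10% DMSO and plentiful serum, a conventional protective medium, and only two months in storage, there is no reason to expect such a difference. Some cells will die on freezing and thawing, but that mainly changes how many live cells remain, with little effect on what the survivors display.

The harvest measurements are therefore a reasonable description of the live cells administered: mostly CD83-positive, with increased CD80 and CD86.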